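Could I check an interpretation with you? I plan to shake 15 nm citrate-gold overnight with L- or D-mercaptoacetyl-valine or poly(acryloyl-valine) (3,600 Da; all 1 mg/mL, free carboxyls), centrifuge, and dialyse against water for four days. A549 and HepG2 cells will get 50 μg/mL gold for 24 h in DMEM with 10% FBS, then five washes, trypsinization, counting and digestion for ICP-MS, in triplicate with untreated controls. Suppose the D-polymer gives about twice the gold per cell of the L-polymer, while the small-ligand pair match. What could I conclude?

I start from what ICP-MS measures, which is all the gold accompanying the counted cells, whether internalised or stuck outside. Untreated cells give essentially none. Five washes and trypsinization should remove most loosely bound particles, and after 24 hours I expect internalised gold to dominate, although some surface contribution will remain.

Could clumping produce the difference? Aggregates settle faster and enter cells differently, but the D-particles would need to aggregate substantially differently from the L-particles. Mirror-image coatings of matched length and coverage have the same charge, hydrophobicity and response to salt. These carboxylated polymers also provide electrostatic and steric stabilisation, helped by serum proteins. Any difference arising through those proteins would itself depend on chirality. I therefore think an unrelated twofold aggregation artefact is unlikely, and sizing in complete medium would readily confirm that.

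If chirality did nothing, I would expect both pairs to match. Unequal polymer batches could break that symmetry, but with the same molecular weight and coating procedure, I see no reason for a mismatch large enough to double uptake. The matching small-ligand pair also argues against a general handling bias.

I would conclude that the D-polymer gives about twice the cell-associated gold, most likely through greater uptake, and that presenting valine as a polymer brings out a chiral preference undetectable with the small ligands. The experiment does not identify whether adsorbed serum proteins or the cell surface make that distinction.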